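Dear colleague,

A binding curve that sinks below baseline can fool you into reporting that an antigen lets go quickly. On a mass-sensing chip, antibody fragments held by a single tag can apparently come off when antigen binds, for reasons unknown. Part of the falling signal is the prepared surface leaving.

Likewise, a gap in a stained tissue section can suggest that an implant has dissolved. Yet slices of aerogel, a stiff porous solid, readily float off ordinary adhesive slides during staining, possibly through poor contact. In both cases, something stays put during preparation, departs in a later liquid, and is misread.

Now consider your proposal.

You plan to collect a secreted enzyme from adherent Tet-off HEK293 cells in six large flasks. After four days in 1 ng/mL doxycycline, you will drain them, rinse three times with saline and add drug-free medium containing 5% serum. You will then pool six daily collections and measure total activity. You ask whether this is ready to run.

You too are counting on a lightly attached layer to survive a change of liquids. Your cells correspond to the fragments and the slice, and your saline to the staining baths. If the rinses loosen them, total activity will fall, and you may discard a good line as a poor secretor.

For your line this is only a suspicion. In related Tet-off 293T producers, however, rinsing tends to make multi-day yield lower and less consistent, probably by disturbing the cells, while medium changes alone suffice for induction at your dose. And although a better adhesive can save the aerogel, poly-L-lysine does not improve those producers' yield.

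Make this run a comparison. Rinse three flasks as planned. Simply drain the other three and slowly refill them with warm, drug-free medium. Change the medium in all six at 24 hours, then collect daily, counting floating cells and assaying each flask separately. Sum activity per millilitre times volume over the week, and if the unrinsed flasks do at least as well, leave the rinse out from then on.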